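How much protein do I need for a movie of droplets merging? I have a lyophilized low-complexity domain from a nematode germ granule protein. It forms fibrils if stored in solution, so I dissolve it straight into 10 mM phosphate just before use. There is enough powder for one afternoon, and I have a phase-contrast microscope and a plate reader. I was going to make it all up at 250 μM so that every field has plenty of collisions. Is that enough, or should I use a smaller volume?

Keep most of that powder dry, because 250 μM may already be several times too high. A sticky domain dissolved at high concentration can stall as tiny droplets before you reach the microscope. They collide, but they don't merge.

It is true that the equilibrium droplet volume fraction, (C − Csat)/(Cdense − Csat), rises with total concentration C, given fixed saturation and dense-phase concentrations. But that tells you nothing about fusion, which may occur only in a narrow window at modest concentration. Here is how I would spend the afternoon.

1. Find the lowest concentration that gives droplets and double it stepwise in small, fresh samples, for example 10, 20, 40, 80 and 160 μM.
2. Bring them all to the same final pH. More powder carries in more leftover purification acid.
3. Film each at the same time after dissolving. Pick the one with good-sized droplets and the highest share of contacts ending in a merger. Don't let the plate reader choose, since turbidity depends on both size and number. The cloudiest sample may not fuse, and a nearly clear one may be far above saturation.
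4. If a strong sample looks clear or stuck, add an equal volume of the same buffer and watch for several minutes. It can turn cloudier as larger droplets appear. You may have to dilute again to get fusion.
5. If your movie can include an additive, try 20 ng/μL yeast RNA, a starting amount for 100 μM protein. It can restore fusion with little change in cloudiness.

Before dismissing stuck droplets as aggregates, see whether they respond to dilution and follow thioflavin T fluorescence. Shoot your movie before that signal starts rising.

This advice rests on limited, qualitative observations of one tagged TDP-43 construct, so let your own series decide. A domain that equilibrates freely may simply give bigger droplets with more protein. Screen again if you change the salt, pH, construct or preparation.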